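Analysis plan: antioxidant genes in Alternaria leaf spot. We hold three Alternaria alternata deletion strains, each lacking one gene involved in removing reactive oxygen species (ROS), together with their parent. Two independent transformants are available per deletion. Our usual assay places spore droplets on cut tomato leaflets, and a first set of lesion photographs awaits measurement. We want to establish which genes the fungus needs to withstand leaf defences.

A quick analysis of those photographs could label a useful gene dispensable. In Botrytis cinerea, detached tomato largely hides detoxification defects that appear on attached leaves of other plants. Even AP1, once considered unnecessary, contributes on most hosts tested. That evidence is limited and may not transfer to Alternaria, so we will begin with a pilot.

1. We will confirm that independent transformants agree and that germination and growth are normal without stress. General unfitness would make small lesions uninterpretable.

2. We will try attached bean, Nicotiana benthamiana and Arabidopsis alongside tomato, retaining hosts the parent infects reliably. The Botrytis conditions of 100,000 conidia/mL and scoring at 48–60 hours will be adjusted as needed.

3. All strains will go onto all retained hosts simultaneously. This is the central design decision. We will use three runs, five plants per host and at least three inoculations per plant and strain.

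4. Conidia will be ungerminated, because pregermination can increase ROS tolerance and conceal a defect.

5. We will calculate relative lesion size as (infected area − droplet area) / the parent's mean corrected area for that host and run. We will also report the fraction of inoculations forming lesions.

6. The model will contain strain, host and strain × host, accounting for run and plant. A supported interaction will mean reporting effects separately by host.

7. If Arabidopsis is a usable host, we will compare wild-type plants with an RBOHD activation-impaired line, avoiding the knockout's altered growth and defence hormones. Since the parent may also benefit, we will estimate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants), with a confidence interval. R above one supports preferential rescue, which may be partial.

8. We will compare attached and detached tomato before attributing differences to plant species. Any claim of dispensability will name the assays tested.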